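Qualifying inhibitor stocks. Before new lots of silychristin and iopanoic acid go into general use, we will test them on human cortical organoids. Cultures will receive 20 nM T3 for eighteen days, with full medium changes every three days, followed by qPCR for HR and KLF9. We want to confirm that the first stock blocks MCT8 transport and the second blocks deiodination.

1. Don't require lower transcripts. Both inhibitors raise them on this schedule, perhaps because controls exhaust their T3 between feeds.
2. Start 100 µM silychristin or 30 µM iopanoic acid 24 hours before T3. Include T3-only and organoid-free wells.
3. Assay T3 72 hours after the last change, since both compounds slow its disappearance. Check viability, as dying tissue also consumes less.
4. Distinguish them by LC-MS/MS of the medium. Expect 3,3′-T2/(3,3′-T2 + 3′-T1) near 40% with silychristin and above 90% with iopanoic acid.
5. Release lots that reduce T3 loss in healthy cultures and give the expected ratio.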